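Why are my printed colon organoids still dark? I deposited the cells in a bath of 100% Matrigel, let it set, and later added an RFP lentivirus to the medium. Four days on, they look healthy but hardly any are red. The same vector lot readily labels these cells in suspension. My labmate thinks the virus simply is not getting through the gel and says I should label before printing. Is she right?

A hasty verdict would blame the vector or call these cells resistant, and your suspension result argues against both. Your labmate's reading is the right one. Set Matrigel allows almost no lentiviral transduction from the overlying medium.

That expectation does fail for one similar-looking printing bath, a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. Most organoids can become positive through that composite, and dark cultures there would call for checks of dose, depth and microgel preparation. You printed into 100% Matrigel, however. Printing does not itself remove the barrier, so there is no unexpected failure to investigate.

Dissociate a fresh batch and transduce it in suspension under the conditions that already work for you. Select the labeled cells by sorting or with the vector's resistance marker, let them recover, and print as before. Keep some vector-free cells to establish background fluorescence. Once organoids form, check how many are red and how completely each is labeled. There is no need to replace the vector lot or change your bath.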